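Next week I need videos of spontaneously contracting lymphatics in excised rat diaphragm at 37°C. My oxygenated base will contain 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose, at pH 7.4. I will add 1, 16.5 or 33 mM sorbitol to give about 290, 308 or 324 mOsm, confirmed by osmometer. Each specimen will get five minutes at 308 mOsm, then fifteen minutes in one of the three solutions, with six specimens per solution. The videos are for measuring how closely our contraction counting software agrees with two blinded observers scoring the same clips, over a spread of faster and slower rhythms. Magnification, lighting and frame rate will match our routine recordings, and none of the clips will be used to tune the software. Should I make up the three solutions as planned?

The software and the observers will see identical clips, so a solution can spoil my comparison mainly by stopping the contractions, changing how they look or leaving too narrow a range of rhythms. The reason a vessel speeds up or slows down does not enter the measurement.

Sorbitol is the only ingredient that varies. It crosses cell membranes slowly, so it should hold its osmotic effect over fifteen minutes. Some could enter cells and be oxidised to fructose, but I expect little in that time, and any resulting change in rhythm would be equally there for the software and the observers to count. Could it alter the image? At 33 mM it is about 0.6% by weight, which shifts the refractive index by roughly 0.001, too little to change the contrast of a vessel wall appreciably.

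The base has no bicarbonate, and buffering with HEPES alone can shift intracellular pH and smooth muscle tone. That would deserve attention if I were reporting physiological rates. Here I need vessels that keep beating, and warm, oxygenated saline with glucose and 2 mM calcium should sustain thin tissue for twenty minutes. The osmotic steps are only about 5 to 6% either way, checked by osmometer, so I expect neither injury nor enough swelling to make the clips unlike our routine recordings.

I am less sure how wide the spread will be. Higher osmolarity should tend to slow the rhythm, while any quickening at lower osmolarity may fade. But I don't need three neatly separated groups. Eighteen specimens will bring their own differences in rate, and changes during an exposure add to that variety. Even an occasional nearly silent vessel is useful, because it tests whether the software counts contractions that aren't there. With the observers blinded and no clips used for tuning, I see nothing that would flatter the agreement.

I am confident that this will be a fair test across the rates I obtain, and I will make up the three solutions as planned.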